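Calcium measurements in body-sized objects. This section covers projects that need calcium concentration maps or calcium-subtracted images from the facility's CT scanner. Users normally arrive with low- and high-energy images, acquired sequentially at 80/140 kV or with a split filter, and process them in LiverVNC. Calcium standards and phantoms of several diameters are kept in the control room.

1. Fit the standards' low-energy versus high-energy HU at two diameters, including your subject's. This slope can increase with size sequentially but decrease with split filtration, so predicting bias requires measuring it.
2. Deactivate the iodine beam-hardening correction, because it overadjusts calcium. In abdomens, sequential scans retain calcium and read about one-fifth low, while split-filter images can saturate high or low.
3. Enter the size-matched slope and recalibrate enhancement against concentration, since both depend on diameter.
4. Confirm that subtracted standards match the blank, because this behaviour is not established for every scanner.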